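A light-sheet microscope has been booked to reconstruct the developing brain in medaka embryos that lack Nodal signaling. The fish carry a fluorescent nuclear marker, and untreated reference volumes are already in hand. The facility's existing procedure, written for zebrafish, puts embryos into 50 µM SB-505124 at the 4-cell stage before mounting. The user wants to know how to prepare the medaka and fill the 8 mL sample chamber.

A brain reconstruction requires an embryo that both survives and loses Nodal signaling in time. Each requirement bounds the moment of dosing.

Survival sets the earlier bound. Medaka given SB-505124 before the blastula stage have been reported to disintegrate, so the zebrafish schedule risks leaving nothing to scan. Signaling sets the later bound, because Nodal has already acted by gastrulation. That leaves the blastula, stages 10–11.

Therefore, keep the eggs in their chorions in drug-free medium at 28 °C until about 6–8 hours after fertilization. Confirm their stage visually before they enter the treated chamber. Medaka need only 7.5 µM, so the volume of 10 mM stock is 8,000 µL × 7.5 ÷ 10,000 = 6 µL. Maintain that concentration throughout acquisition.

Expect missing somites, severe central nervous system defects and frequent cyclopia relative to solvent-treated siblings, although little may show before late segmentation.

The evidence comes from one strain, and the disintegration is unexplained. Check survival and phenotype in a dish of your marker line before the microscope session.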